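Unexpanded wings can persist in mutant fruit flies even after the mutated gene has been restored. The gene shares a transcript with a second one, whose protein is also depleted, possibly because the message is less stable or less well translated. That second gene's coding sequence is untouched.

Leaving a component unedited, then, does not guarantee that it still works normally.

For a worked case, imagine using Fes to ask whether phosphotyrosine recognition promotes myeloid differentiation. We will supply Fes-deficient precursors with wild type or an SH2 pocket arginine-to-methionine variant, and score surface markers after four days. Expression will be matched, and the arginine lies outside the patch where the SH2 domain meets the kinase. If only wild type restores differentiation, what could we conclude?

An unedited feature is again being presumed healthy, although it shares a structure through which disturbance can pass. The pocket resembles the first fly gene, and the activating patch its neighbour. Failed differentiation might reflect a poorly activated kinase, leading us to overrate phosphotyrosine recognition.

Indeed, this substitution alters NMR signals from the Fes interface while the domain remains folded and free of ligand. Interface damage could explain none, some or all of the defect. Before assigning a cause, compare ligand-free ¹H-¹⁵N HSQC spectra of the two domains under matched conditions, and place the changed residues on the active structure. If the patch is involved, conclude only that rescue needs an intact pocket, and seek a nonbinding substitution whose spectral changes stay local.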